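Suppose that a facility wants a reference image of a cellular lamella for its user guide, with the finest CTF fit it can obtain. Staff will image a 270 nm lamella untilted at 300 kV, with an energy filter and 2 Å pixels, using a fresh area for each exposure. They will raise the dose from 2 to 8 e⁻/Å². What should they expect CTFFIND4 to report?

Accumulated beam damage is the obvious concern, but each area receives only one modest exposure. More important is that every image adds together contributions from many depths. When such contributions differ slightly, their fine features cancel, and stronger illumination merely records the blurred sum more cleanly.

Here the layers of the lamella lie at different defocus values, which probably erases the outer Thon rings. Staff should expect a better score with about the same fitted resolution. Judging by score, they would present the image as finer when it is only more confidently fitted.

Between about 1 and 9 e⁻/Å², the fitted resolution of untilted lamella images follows local thickness and scarcely responds to dose. The change to try is therefore thinner milling. Staff should take the image at zero tilt to the lamella from each existing series, plot its fitted resolution against thickness measured in the tomogram, and choose a milling target from the plot. Because the relationship is a correlation, they should confirm that the new lamella is thinner and fits further before adopting it as the reference.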